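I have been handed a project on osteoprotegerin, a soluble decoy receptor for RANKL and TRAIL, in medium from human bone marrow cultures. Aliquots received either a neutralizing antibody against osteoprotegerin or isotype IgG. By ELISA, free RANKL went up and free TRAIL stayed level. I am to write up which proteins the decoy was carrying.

What would make TRAIL rise? There must be a bound pool, and the antibody must dislodge it, since the increase is roughly pool size times fraction displaced. I know nothing about that fraction. An antibody can free one ligand and leave another attached, even where their sites overlap.

So I will preload osteoprotegerin-coated, blocked wells with each ligand separately. Loading comes first, or I would only be testing prevention of binding. Then I will incubate for about six hours with no IgG, isotype, or antibody at doses around ours, holding ligand constant. After washing, I will detect what remains and calculate 1 − (antibody signal / isotype signal) from unsaturated, background-subtracted readings.

I also need each ELISA to ignore spiked antibody and to lose signal with excess receptor, although neither check demonstrates release.

If TRAIL comes off, its flat level suggests a small pool or rapid loss after release. If it stays on, I will call the result inconclusive and measure the complexes directly.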